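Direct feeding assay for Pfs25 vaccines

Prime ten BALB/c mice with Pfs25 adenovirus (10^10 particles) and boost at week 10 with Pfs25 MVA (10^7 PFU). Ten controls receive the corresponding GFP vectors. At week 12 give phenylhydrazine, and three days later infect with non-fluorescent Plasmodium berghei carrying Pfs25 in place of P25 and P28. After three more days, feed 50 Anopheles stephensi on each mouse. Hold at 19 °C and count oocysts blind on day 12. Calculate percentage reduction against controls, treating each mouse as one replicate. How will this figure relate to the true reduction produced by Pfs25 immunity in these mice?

Let's imagine that our percentage turns out wrong even though the controls transmitted well, and work backwards. We would need something other than Pfs25 immunity to differ between the groups.

Could vaccination suppress transmission non-specifically? Inflammation can reduce gametocyte infectivity, but we feed nearly three weeks after the boost, when the acute response to MVA has long subsided. Any lingering vector effect is shared by the GFP controls, as are phenylhydrazine treatment and the infection itself. The parasite is non-fluorescent, so there is no GFP target to lower transmission in the controls either.

What those controls couldn't reveal is Pfs25 antibody cross-reacting with native parasite proteins. The plausible targets are the related P25 and P28, however, and both are absent from this line. We would need strong blocking through some other protein, which we have little reason to expect.

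Could vaccinated mice simply offer fewer gametocytes? That would require an insert-specific effect on blood stages. Pfs25 appears on the parasite surface in the mosquito midgut, where it meets antibody from the blood meal, so we expect differences in gametocytaemia to add scatter without favouring either group. Treating each mouse as the replicate handles that correctly.

None of these routes is likely to shift the answer much. We should expect the percentage to be a fair estimate, within sampling error, of the true reduction in oocyst numbers produced by Pfs25 immunity in these mice under these feeding conditions.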